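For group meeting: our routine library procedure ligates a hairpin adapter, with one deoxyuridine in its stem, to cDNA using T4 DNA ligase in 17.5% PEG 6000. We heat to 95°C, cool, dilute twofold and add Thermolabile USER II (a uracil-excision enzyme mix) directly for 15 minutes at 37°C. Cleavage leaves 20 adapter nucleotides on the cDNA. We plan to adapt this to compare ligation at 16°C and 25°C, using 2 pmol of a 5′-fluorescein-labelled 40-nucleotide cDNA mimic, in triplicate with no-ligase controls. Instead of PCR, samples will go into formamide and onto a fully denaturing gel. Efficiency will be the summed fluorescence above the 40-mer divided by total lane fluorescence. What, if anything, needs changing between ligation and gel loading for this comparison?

I'm replacing PCR with a direct gel readout, so I need to know whether anything after ligation could move fluorescence across the boundary just above the 40-mer, or do so differently for the two temperatures.

My first thought is incomplete USER cleavage, since the enzymes go into diluted ligation mix with 8.75% PEG and the hairpin can refold on cooling. But cleaved product is 60 nucleotides, uncleaved product is longer, and both carry one fluorescein. I'm summing everything above the 40-mer, so the extent of cleavage cancels out. Cleavage can't regenerate the starting band either, because 20 adapter nucleotides stay attached.

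Could ligation continue during the 37°C incubation and blur the temperature comparison? The preceding 95°C step inactivates T4 DNA ligase, so both reactions have already stopped.

Residual hairpin structure could alter migration, and adapter merely annealed to the mimic could pass for product. Formamide and a fully denaturing gel deal with both, and the no-ligase lanes would expose any shift unrelated to ligation. Free adapter is unlabelled, while the 5′ fluorescein prevents the mimic from circularizing or joining to itself.

PEG and salt carry over without a cleanup and might broaden the bands. However, the twofold dilution followed by, say, an equal volume of formamide brings PEG to about 4%, equally in every sample. I only need to separate 40 nucleotides from 60 or more, which tolerates some broadening. As for sensitivity, loading even a tenth of the sample gives 200 fmol, so 10% ligation would give 20 fmol, within reach of a fluorescence gel scanner. Loading differences cancel in the within-lane ratio.

USER isn't strictly needed for this readout, but it costs only 15 minutes, shouldn't bias the ratio and keeps the workup the same as our routine.

Nothing needs changing. I'll heat, cool, dilute and digest as usual, then add formamide and load.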